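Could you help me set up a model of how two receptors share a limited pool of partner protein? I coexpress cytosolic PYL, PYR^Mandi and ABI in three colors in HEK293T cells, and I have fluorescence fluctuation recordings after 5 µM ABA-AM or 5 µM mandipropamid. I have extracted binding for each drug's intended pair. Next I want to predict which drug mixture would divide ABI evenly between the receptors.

Your ABA-AM recordings arise from two reactions: strong ABI binding to PYL and weak binding to PYR^Mandi, which still responds to its parent's ligand despite PYL's competition. Mandipropamid detectably engages only PYR^Mandi. Giving each drug one target would therefore underestimate PYR^Mandi's share.

Extract both pairs under both treatments, titrate ABA-AM downward, and include its dose-dependent action on PYR^Mandi in the model. Around 200 nM, expect that binding to drop below roughly 10%. This estimate rests on one cell type, so confirm it in yours before dropping the term.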